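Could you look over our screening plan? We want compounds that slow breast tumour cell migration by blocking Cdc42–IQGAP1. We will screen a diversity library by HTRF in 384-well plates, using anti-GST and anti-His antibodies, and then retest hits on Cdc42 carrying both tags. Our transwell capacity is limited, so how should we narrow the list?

Make your first cut with His-GST. Some compounds that disrupt native Cdc42–IQGAP1 also suppress the dual-tagged Cdc42 signal, so cutting on that retest can cost you real blockers. Titrate hits against both proteins at 100 nM each, matching antibodies and buffer. Discard those suppressing His-GST at similar doses and keep the rest. If only dual-tagged Cdc42 drops, check for binding to GST-free Cdc42, with an identically tagged and labelled unrelated protein to judge selectivity. Give your transwells to the survivors that reduce native co-immunoprecipitation.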